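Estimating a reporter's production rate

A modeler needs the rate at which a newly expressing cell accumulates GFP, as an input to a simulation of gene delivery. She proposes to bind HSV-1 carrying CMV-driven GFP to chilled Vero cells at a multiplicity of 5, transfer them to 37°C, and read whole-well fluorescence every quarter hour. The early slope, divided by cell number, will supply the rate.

Dividing by cell number assumes that every cell is already contributing. In fact, reporter onset spans over three hours despite synchronized entry, so the early slope understates the rate in expressing cells. A rapid, sustained shift to 39°C after one hour at 4°C narrows that window most; pair it with multiplicity 20 and equally heated mock wells. The resulting rate describes this heat-responsive reporter under those conditions, with some spread remaining. If the simulation must represent 37°C, track individual cells at that temperature and align each trace to its own onset.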